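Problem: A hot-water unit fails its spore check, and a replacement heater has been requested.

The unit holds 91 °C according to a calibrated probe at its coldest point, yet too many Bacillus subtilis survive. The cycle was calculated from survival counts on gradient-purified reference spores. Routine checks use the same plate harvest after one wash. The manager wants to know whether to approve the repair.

Check the cycle time before ordering parts. Once-washed spores, particularly from plates, tolerate wet heat longer than purified ones, so a sound heater can fail this test. Heat the routine suspension at 91 °C in the test liquid, count survivors at intervals, and read off when the required reduction occurs. Add heating lag and a batch margin, then retest that suspension at the coldest point. Investigate the equipment if it still fails. The size of this effect is poorly established, so measure it instead of guessing a multiplier.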